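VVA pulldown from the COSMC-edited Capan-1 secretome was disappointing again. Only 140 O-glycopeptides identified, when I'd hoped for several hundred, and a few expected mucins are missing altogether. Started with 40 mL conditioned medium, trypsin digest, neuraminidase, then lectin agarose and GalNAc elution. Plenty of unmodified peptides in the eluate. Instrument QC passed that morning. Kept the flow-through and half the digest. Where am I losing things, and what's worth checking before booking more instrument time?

I'd suspect the lectin step first. Unmodified peptides suggest carryover, and short columns retain singly glycosylated peptides poorly. The missing mucins may be a separate digestion or search problem.

1. Test capture by passing the saved flow-through slowly over fresh VVA agarose in a long, narrow column. Wash with 10 to 20 column volumes until absorbance reaches baseline, then collect fractions in 0.2 M GalNAc. Inactivate trypsin and restore pH 7.4 before loading. A fluorescent Tn glycopeptide spike lets you track losses on a plate reader, whereas peptide dot blots can mislead.

2. Search your existing data again with semi-tryptic specificity and more HexNAc residues per peptide. Many unassigned spectra containing m/z 204.087 indicate an identification problem, which HCD-triggered EThcD may help.

3. Mucin domains often resist trypsin, so look for their unmodified peptides in your data. Finding them would justify trying chymotrypsin or StcE on some saved digest.

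4. Check the cells with VVA and PNA after neuraminidase. Substantial PNA binding suggests incomplete editing, so sort or reclone. Test the enzyme on fetuin too, since residual sialyl-Tn escapes VVA.

Hold back most of the digest until spike recovery looks good. If everything checks out, scale up to 100 to 200 mL of serum-free medium and add neuraminidase treatment and VVA enrichment before digestion.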